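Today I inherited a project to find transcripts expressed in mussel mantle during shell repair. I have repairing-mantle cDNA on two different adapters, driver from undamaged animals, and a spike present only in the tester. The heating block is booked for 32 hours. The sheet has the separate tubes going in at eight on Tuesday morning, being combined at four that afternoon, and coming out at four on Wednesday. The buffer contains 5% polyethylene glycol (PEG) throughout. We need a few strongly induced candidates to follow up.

Combining the tubes at four on Tuesday is the step I must get right, and the sheet already provides for it. I paused over 32 hours in one buffer, because a first hybridization longer than roughly 18 hours can leave annealing too sluggish to make hybrids with both adapters. That situation calls for raising PEG to about 15% at mixing. Here, though, the tubes spend only eight hours apart. The other 24 come after mixing, when the useful hybrids are accumulating. Enough single strands should remain, so I will follow the sheet as written.

1. I will put about 10 ng of each tester into its own tube with a 60-fold excess of driver, making 5 µl in the normal buffer.
2. I will cover both with oil, denature them and hold them at 68 °C for eight hours. This lets driver take up shared sequences and evens out abundant and rare ones.
3. I will bring the two samples together while they are warm. I must not denature again, since that would release the strands I have just subtracted.
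4. I will leave the mixture at 68 °C until Wednesday afternoon, still at 5% PEG.
5. I will dilute it, fill in the ends to create the primer sites, and run the nested suppression PCR.
6. I will look for product on a gel, then use quantitative PCR to compare the library with the starting cDNA. I want the spike to climb and a handful of common and rare shared transcripts to end up similarly low but still detectable.

An eight-hour first step gives up some enrichment, and mildly induced transcripts will probably be poorly represented. That is acceptable for a project seeking a few strong candidates. If the spike and shared transcripts behave as expected, I will go straight on to cloning.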